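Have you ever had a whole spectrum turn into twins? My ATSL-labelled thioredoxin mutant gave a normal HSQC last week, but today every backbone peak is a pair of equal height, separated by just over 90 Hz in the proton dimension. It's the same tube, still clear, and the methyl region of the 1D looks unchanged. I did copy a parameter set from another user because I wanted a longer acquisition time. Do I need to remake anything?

You shouldn't need to remake anything. A splitting of just over 90 Hz is the one-bond coupling between the amide proton and 15N, so the copied parameter set almost certainly isn't decoupling nitrogen during acquisition. The unchanged methyl region fits with a healthy protein.

The quickest check is to copy last week's experiment, tune and match both channels, and record the first increment or a short HSQC. The pairs should collapse to their midpoints.

Then compare the two parameter sets. Most likely the decoupling power is effectively zero, or the decoupling program or pulse length is wrong for your probe. On a Bruker with nitrogen on channel 3, look at CPDPRG3, PCPD3 and usually PLW16, and reload the probe values with getprosol, supplying your calibrated proton pulse. Check the pulse program too, since you may have inherited a deliberately coupled experiment. If last week's setup also gives doublets, ask the facility manager to check the nitrogen channel.

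Take care before restoring decoupling with the longer acquisition time, because the other user may have turned it off to protect the probe. Around 80 to 100 ms is usual. To go much longer, check the probe's limits, use lower power with a correspondingly longer decoupling pulse, and keep the recycle delay at a second or more.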